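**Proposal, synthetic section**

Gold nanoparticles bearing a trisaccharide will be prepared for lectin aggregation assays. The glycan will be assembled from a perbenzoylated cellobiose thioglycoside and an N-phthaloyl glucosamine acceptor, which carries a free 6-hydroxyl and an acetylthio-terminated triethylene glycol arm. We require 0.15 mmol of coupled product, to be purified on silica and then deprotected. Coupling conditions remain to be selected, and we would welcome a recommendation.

**Colleague's review**

The open step asks one reagent to distinguish a group that should leave from a chemical relative that should stay. Where the two are exposed together, success rests wholly on selectivity, which may be poorer than their usual reactivities suggest. Exposing only the first, until the reagent is exhausted, removes the need for that selectivity.

The leaving group here is the donor's anomeric sulfur, and the relative is the thioester on the glycol arm. The promoter probably reacts with both. A routine estimate of 70–80% for a primary alcohol would then be much too high, and the nanoparticle work would stall for want of ligand.

Please state that this acceptor must not be premixed with the donor, since NIS/TfOH and p-TolSCl/AgOTf can both give almost no product that way. Specify preactivation, which can restore about 70%. The donor is cooled alone to −78 °C in dry dichloromethane with sieves, and receives 3 equivalents of AgOTf and 1.0 of p-TolSCl. Only after TLC confirms its consumption is 0.9 equivalent of acceptor added, and the mixture warmed to −20 °C over an hour. As this pair is untested, plan on 50%, or 0.30 mmol of acceptor, and revise that figure after a small pilot.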